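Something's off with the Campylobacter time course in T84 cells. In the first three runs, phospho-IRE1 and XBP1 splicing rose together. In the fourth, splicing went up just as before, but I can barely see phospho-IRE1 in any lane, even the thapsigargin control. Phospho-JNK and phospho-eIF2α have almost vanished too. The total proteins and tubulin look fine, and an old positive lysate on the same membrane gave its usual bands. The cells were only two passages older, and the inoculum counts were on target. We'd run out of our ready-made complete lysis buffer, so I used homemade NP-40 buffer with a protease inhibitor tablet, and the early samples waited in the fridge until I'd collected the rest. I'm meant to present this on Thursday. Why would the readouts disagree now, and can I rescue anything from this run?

Your fourth set of lysates most likely lost their phosphates after lysis. The complete buffer probably contained phosphatase inhibitors, whereas a protease tablet alone leaves phosphatases working in NP-40, even in the fridge. That explains why three phospho-signals vanished while total proteins survived. The old lysate clears the antibodies and transfer, and the splicing shows that the cells responded normally.

Adding inhibitors now won't restore the signal. If you have unlysed frozen pellets or material put straight into SDS sample buffer, blot those. Otherwise, keep the splicing and total protein data and exclude this run's phospho-blots because the thapsigargin control failed.

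For the repeat, add a phosphatase inhibitor cocktail just before use, or use 10 to 50 mM sodium fluoride, 10 mM beta-glycerophosphate and 1 mM activated orthovanadate alongside the protease tablet. Lyse each time point on ice for 10 to 15 minutes, spin cold, and immediately snap-freeze or heat in sample buffer. Lysing directly in hot SDS sample buffer also works if you have no inhibitors. To confirm the cause in a day or two, compare thapsigargin-treated wells lysed with and without inhibitors after the same wait in the fridge.

On Thursday, show phosphorylation from three runs and splicing from all four, with a line explaining the exclusion.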